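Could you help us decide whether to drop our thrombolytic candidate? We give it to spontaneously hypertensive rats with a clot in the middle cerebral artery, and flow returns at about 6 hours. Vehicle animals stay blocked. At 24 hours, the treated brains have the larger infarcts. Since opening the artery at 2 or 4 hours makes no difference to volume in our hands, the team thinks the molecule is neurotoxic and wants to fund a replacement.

Late reflow alone can push infarcts beyond the permanent volume, even after an early plateau. In hypertensive rats, expect roughly 50 percent extra at 24 hours from snare release at 6 hours. Your comparison therefore confounds the molecule with reopening.

Postpone the decision. Run permanent snare occlusion alongside vehicle and candidate groups both released at 6 hours, confirming flow visually. Excess over the reopened vehicle group would implicate the drug. Findings vary between labs and may not transfer to clots, so use vehicle versus permanent to check for the overshoot yourself.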